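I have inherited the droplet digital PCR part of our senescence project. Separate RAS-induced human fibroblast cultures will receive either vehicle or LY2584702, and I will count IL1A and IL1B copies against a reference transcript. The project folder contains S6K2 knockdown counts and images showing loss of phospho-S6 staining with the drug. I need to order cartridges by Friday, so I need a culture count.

I should budget for a slight drop, say 20%, and accept that I may detect none. Those knockdown counts would oversell the drug. Silencing either kinase cuts cytokines while mostly sparing phospho-S6, yet LY2584702 removes the staining with little effect on IL1A or IL1B. Counting droplets cannot change that biology.

For 80% power at two-sided α = 0.025, I need about 19(σ/0.32)² + 2 cultures per group, where σ is the within-group standard deviation of log2 normalized counts. My 20% is a guess informed by one model, so I will order pilot supplies first.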